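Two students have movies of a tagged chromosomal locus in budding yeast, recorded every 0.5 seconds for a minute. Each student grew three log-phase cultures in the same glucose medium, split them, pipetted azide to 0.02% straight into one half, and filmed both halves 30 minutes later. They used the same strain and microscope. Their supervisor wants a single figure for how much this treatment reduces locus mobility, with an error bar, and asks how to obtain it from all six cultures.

Each track arises from many small random displacements, recorded with some error in position. For diffusion viewed in two dimensions, the displacement variance along each axis after a lag τ is 2Dτ. Adding the two axes gives

MSD(τ) = 4Dτ + b,

where b collects the constant offsets from localisation error and motion blur. Chromatin is constrained, so D is an effective value that applies to the chosen range of lags.

Combining cultures assumes that they sample the same treatment. With azide, this fails when some cells are dosed during growth and others after a sugar-free wash. The wash substantially weakens the slowing, possibly because the cytosol acidifies less, and such samples must be analysed apart. These students both pipetted azide straight into growing cultures, with the same medium, dose and timing. Their cultures are therefore ordinary replicates, and the usual calculation follows.

1. For each half of each culture, average the squared displacements across tracks at every lag to obtain the ensemble MSD.
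2. Fit a straight line to the first ten lags, from 0.5 to 5 seconds. Leave the intercept free so that it absorbs b. The slope K equals 4D.
3. Divide the treated slope by its paired untreated slope. The factor of four cancels, so the fractional slowing is S = 1 − K(treated)/K(untreated).
4. Average the six values of S. The culture is the independent unit, since cells within it share their history.
5. Calculate the sample standard deviation s of those values. The standard error is s/√6, and with five degrees of freedom the approximate 95% confidence interval is the mean ± 2.57s/√6.
6. Plot all six values, marked by student, beside the mean and interval.

No washed series or delivery correction is required. The students can report the pooled figure as the reduction in this locus's mobility 30 minutes after direct addition of 0.02% azide, which is the quantity their supervisor requested.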